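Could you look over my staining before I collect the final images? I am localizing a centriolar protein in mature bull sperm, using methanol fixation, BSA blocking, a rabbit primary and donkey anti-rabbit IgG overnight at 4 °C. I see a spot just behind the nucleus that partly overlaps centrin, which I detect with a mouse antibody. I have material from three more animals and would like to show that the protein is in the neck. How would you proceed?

Keep your donkey secondary and carry on with standard immunofluorescence. The setting in which I would change reagents is mature Drosophila melanogaster sperm, where ordinary goat and donkey IgG conjugates often create a spot beside the centriole with no primary present. Your cells come from cattle, and that behavior in flies is no reason to give up IgG in another species.

Process the remaining animals with the same fixation, dilutions and washes. Include the customary slide without primaries, and image it with the settings used for the full stain. Because you have two labels, use cross-adsorbed secondaries and prepare slides with each primary separately to check for cross-reaction and bleed-through. Support the rabbit antibody's specificity as you normally would, for example with a second antibody against another part of the protein.

Then collect stacks through the neck, choosing cells by their DNA and centrin signals, and record the spot's position relative to centrin for each animal. If it is reproducible and the controls are clean, report the protein as localized to the neck.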